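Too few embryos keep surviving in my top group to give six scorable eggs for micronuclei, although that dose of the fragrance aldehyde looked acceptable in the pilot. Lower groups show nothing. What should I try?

I'd lower the top dose by about a third, add closely spaced doses around it and start more eggs. Most likely you are on the steep part of the survival curve and the pilot was lucky. A dose that kills half the embryos will still leave at least three out of four alive about 30% of the time.

Try 0.35, 0.5, 0.7 and 1 times the present top dose, with 16 to 18 eggs in the upper two groups and ten in the others, counted after candling on day 8. If survival at the present dose has been at least 40%, it is usable and you simply need more eggs, about twenty at the low end. If it has been consistently lower, replace it with 0.85 times, because extra eggs won't make an overly toxic dose valid.

The next suspect is a change in the material. Fragrance aldehydes oxidise in air, and an uneven emulsion gives some eggs an overdose. Use a fresh bottle, dissolve it just before dosing in isopropyl myristate at 50 µL per egg, and seal promptly. Comparing old and fresh stock in a few eggs from one batch will show any large difference. Check also that the pilot ran to day 11 with similar egg weights. If solvent survival has slipped too, look at the eggs and incubator first.

Candle a few hours after dosing and then daily. Early deaths with bleeding beneath the application site suggest local irritation, while later deaths with stunting suggest systemic toxicity. Either way, I'd lower the dose, since dividing it over days 8, 9 and 10 is unlikely to improve detection.

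You don't have to rescue that particular dose. Three scorable groups with background counts and valid controls support a negative, provided the highest shows some toxicity or sits just below a clearly lethal dose. Report the lost group as your evidence that you tested high enough. The exception is strong toxicity below 1 mg per egg, where day 8 embryos may die at doses too low to induce micronuclei. In that case, retest with a single day 9 dose and day 11 sampling before calling it negative. Find the range again first, as older embryos may tolerate considerably more.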